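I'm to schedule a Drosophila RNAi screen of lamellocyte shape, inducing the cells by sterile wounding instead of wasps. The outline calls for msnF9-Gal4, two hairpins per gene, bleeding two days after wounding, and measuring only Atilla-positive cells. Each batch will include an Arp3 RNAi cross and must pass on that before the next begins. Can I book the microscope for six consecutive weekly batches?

The obvious concern is that uneven wounds will yield uneven proportions of lamellocytes, but measuring only Atilla-positive cells keeps other blood cells from diluting the shape scores.

What bothers me more is the short interval between starting to silence and taking the measurement. Destroying a message does nothing to protein already made. When a cell forms quickly, enough probably survives to build it normally.

Since msnF9-Gal4 starts only during differentiation, my hairpins would have two days at most, and real regulators could be recorded as irrelevant. The pass criterion has its own flaw. Arp2/3 or WAVE loss deforms plasmatocytes, yet leaves wasp-induced lamellocytes looking normal. If wound-induced cells are alike, I could spend all six weeks repeating batch one, even with perfect knockdown.

So I'll order Tep4-Gal4, Bloomington 76750. Its reputation is as a progenitor driver, but after infestation it is active in lamellocytes too, more strongly than the marker driver atilla-Gal4, and it depletes protein there while nearby plasmatocytes keep theirs. I can't assume that carries over to wounding, so I'll book just one pilot session for now.

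For that, I'll cross it to frl, Rac2 and Cdc42 RNAi, with luciferase RNAi as the negative, and spread the cells for an hour on glass coated with 0.5 mg/ml concanavalin A. I should see stellate lamellocytes, with Frl staining lost from them alone in the frl cross. If so, I'll book the six weeks and make frl RNAi the pass criterion.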